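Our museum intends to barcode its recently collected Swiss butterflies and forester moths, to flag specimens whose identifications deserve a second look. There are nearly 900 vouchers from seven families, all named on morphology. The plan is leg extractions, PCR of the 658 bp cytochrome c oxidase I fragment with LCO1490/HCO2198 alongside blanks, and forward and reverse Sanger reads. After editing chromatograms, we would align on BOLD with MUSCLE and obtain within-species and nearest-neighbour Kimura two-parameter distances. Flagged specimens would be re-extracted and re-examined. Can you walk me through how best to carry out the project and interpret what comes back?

I start with the leg, where recent material should yield plenty of mitochondrial DNA. Stray scales or swapped wells could substitute another specimen's sequence without showing in the blanks, so I would clean forceps between specimens and re-extract from a fresh leg. At PCR, these primers can occasionally amplify Wolbachia or nuclear COI copies, but similarity searches, stop codons and double peaks expose most of those. Primer mismatches mainly cause missing sequences, which I would retry with LepF1/LepR1.

Could the alignment then distort distances? One misplaced base adds roughly 0.15%, so mimicking a 2% divergence takes about thirteen, or a shifted block. This coding fragment is essentially constant in length across these families, leaving MUSCLE little to get wrong. Any gap would send me back to the chromatogram.

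Finally, the distance describes maternal lineages. Recent speciation or introgression can leave correctly named species sharing barcodes, plausibly in some Erebia or Pyrgus, while others contain deep splits. I expect a minority of such cases, which is tolerable when a flag only prompts re-examination.

I would go ahead as planned. I would trim primers, check translations, keep bidirectional sequences above 500 bp, and compare each species' maximum internal distance with its nearest-neighbour distance, adding public references for singletons. I would flag specimens clustering with another species or lying more than roughly 2% from conspecifics. Most species should separate cleanly. If a conflict survives re-extraction, I would check labels and genitalia, especially in foresters, and change the name only where morphology or nuclear markers agree.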